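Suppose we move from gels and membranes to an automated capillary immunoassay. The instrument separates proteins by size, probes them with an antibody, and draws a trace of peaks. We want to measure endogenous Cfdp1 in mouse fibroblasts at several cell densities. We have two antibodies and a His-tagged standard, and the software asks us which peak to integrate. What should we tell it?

You will be tempted by the tall peak that both antibodies find near the standard. But a peak, like a band, records only antibody binding at some apparent size, and two antibodies can agree on the wrong one.

On conventional blots, two Cfdp1 antibodies share a signal around 50 kDa, while it is a band around 45 kDa that responds to knockdown. So the upper signal is probably something else. That assignment comes from just one depleted line, without quantification, and apparent sizes can differ in a capillary, so don't simply type in 45.

Instead, make a knockdown and confirm that the RNA has fallen. Run equal amounts of control and depleted lysate, and check the loading with a total protein assay. Use antibodies against unrelated parts of Cfdp1, getting another if you must. Include untagged protein as your position reference, because tags can alter migration. Now overlay the traces and inspect each peak, including the little ones. If none shrinks, you have no assignment yet. Otherwise, integrate the peak that shrinks with every antibody.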